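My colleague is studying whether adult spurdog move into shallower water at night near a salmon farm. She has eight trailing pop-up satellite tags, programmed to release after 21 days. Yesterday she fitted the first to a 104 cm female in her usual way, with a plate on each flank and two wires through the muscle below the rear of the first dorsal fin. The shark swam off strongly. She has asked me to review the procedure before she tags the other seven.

Her placement is suitable, and she should carry on. Wires in this thin muscle become a problem when a shark tows a tag for many months. They gradually work through the tissue, and the harness can come away at around six to seven months. That is why a year-long attachment needs its front wire in the cartilage at the base of the first dorsal spine. Her tags release after 21 days, far too soon for that slow process to free them, so she has no reason to move the plates.

For the remaining sharks, the routine is as follows.

1. Prepare two plastic plates of about 45 × 10 × 2 mm, each backed with a 3 mm silicone pad. Have 0.8 mm stainless steel wire ready, along with 1 mm braided nylon for the harness.
2. Position the plates opposite one another below the rear part of the first dorsal fin, clear of its spine.
3. Run a hollow needle across through the muscle at the front holes, staying well above the vertebral column. Anyone unsure of the clearance should check on a carcass of similar length.
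4. Run the second needle parallel to the first, in line with the rear holes.
5. Feed the wires through, withdraw the needles and secure both plates on their pads.
6. Size the harness loop so that the tag trails free of the fin, without spare length that could snag.

Afterwards, she should compare each release date with the programmed one and recover the tags where she can. Any record that ends early needs its own explanation, such as capture, a sensor fault or a constant-depth release, which can mean that the shark died. She should also look at the wire sites on any fish caught again. These are ordinary checks, and the first shark's record can be analysed alongside the rest.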